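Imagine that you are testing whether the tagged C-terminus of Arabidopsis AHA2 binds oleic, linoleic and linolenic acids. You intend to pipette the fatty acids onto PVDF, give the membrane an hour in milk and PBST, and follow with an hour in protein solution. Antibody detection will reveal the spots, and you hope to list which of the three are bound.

**Would a blank spot exclude binding?**
No. Blocking hand-spotted PVDF first can make genuine spots faint or inconsistent, or eliminate them.

**How should the incubation change?**
Put the dried membrane directly into fresh 5% skimmed milk in PBST containing 1–5 µg/mL protein, and rock for 1.5 hours at room temperature. This gives clearer, more repeatable signals for this protein with unsaturated C18 fatty acids, although the extra time may contribute.

**When can a new interaction join the list?**
Either format can give false positives, so add it after confirmation by another method, such as microscale thermophoresis.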